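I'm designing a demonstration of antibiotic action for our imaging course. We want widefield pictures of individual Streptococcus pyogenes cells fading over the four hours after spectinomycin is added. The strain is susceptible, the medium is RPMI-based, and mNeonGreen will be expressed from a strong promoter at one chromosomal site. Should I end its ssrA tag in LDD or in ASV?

Any fading experiment asks two things of a reporter: a clear signal at the start and an appreciable loss by the end. Picking a tag for speed addresses only the second. The tag also removes protein while cells are growing, and decay rates can badly understate how much light that costs.

Your first picture is the one at risk. ASV is the customary compromise in E. coli, but in S. pyogenes it leaves single-copy mNeonGreen almost invisible by widefield. Its half-life doesn't account for that, and the cause is unknown. Your class would see dark cells with or without the drug, and might decide that it had done nothing.

Use LDD. Despite its reputation as a non-degradable control, it turns over usefully in this species and keeps cells easy to see. Attach the full S. pyogenes ssrA tag with its last three residues changed accordingly. At 100× and roughly 300 ms, check that growing cells stand well above a promoterless control. Then split an exponential culture, giving one half 100 µg/mL spectinomycin and the other water, and image hourly. Going by bulk decay, expect a loss of about a fifth at one hour, half at three and 60% at four, so schedule the main comparison for the end of the session.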